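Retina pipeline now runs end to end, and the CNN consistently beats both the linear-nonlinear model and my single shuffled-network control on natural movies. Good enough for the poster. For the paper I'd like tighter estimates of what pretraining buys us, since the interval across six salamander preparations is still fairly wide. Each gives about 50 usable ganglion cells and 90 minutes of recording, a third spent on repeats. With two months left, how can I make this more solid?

I'd spend the two months mainly on the controls and statistics. A single shuffled network is one random draw, and shuffling large trained weights can lose stimulus information that a fresh network keeps, exaggerating the benefit of pretraining. Whether it does in your CNN needs checking.

1. Build a better baseline. Run 10 to 20 fresh default initializations of the same architecture as your untrained control, and a similar number of shuffles for comparison. Check each layer for dead or saturated units, and recompute any batch normalization statistics on your training movies. Early untrained layers should roughly match a linear regression on the same input pixels and time lags.

2. Give every network the same fitting procedure. Standardize features, and choose the layer and regularization separately for each using nested cross-validation. Hold out whole movie segments, with gaps longer than your temporal filter.

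3. Use paired differences. For each cell, subtract the mean score of the fresh networks from the pretrained score, then average within each preparation. Any further drop with shuffling reflects your choice of control, so report it separately. Show all six values with a t interval, counting retinas from the same animal together.

4. Account for recording quality. Use the repeats to estimate noise ceilings, and report raw and normalized scores. Fix a reliability cutoff beforehand, since dividing by tiny ceilings adds noise.

5. Find what limits precision. Compare the spread across preparations with that from seeds and from resampling cells and test segments. More seeds help only with seed noise, which your current interval leaves out.

6. Add preparations if their spread dominates, as I'd expect. At the same standard deviation, going from six to ten narrows the 95% interval by about a third, and twelve narrows it by about 40%. More cells or repeats would buy much less, so keep the current protocol.

Allow two weeks for reanalysis, four for recording and two for writing, ordering animals now and fixing the final number before seeing new results.

If more recordings aren't possible, refit with 10, 25, 50 and 100% of the training data. Pretraining often helps most when data are scarce, and the minutes of recording it saves may be your clearest result.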